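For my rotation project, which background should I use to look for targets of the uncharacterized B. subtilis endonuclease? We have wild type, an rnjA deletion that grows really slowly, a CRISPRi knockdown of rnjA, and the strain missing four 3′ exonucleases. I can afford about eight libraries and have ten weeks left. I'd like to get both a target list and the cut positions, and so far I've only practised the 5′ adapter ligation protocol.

Use the rnjA CRISPRi strain, with and without your endonuclease gene. RNase J1 degrades downstream cleavage products, so depleting it preserves their 5′ ends, giving you targets and candidate cut positions together.

Your enzyme might leave 5′ hydroxyls, which won't ligate. Without J1, such ends from EndoA and the glmS ribozyme can lose two bases, sometimes more, exposing a ligatable monophosphate downstream of the cut. Yours may do likewise, so I'd make three kinase-treated replicates of each strain, plus two untreated from the strain with the endonuclease, all induced:

- Spend the first three weeks moving in the endonuclease deletion and testing depletion. Try three to five doublings with inducer (typically 1% xylose for xylose-controlled dCas9), and harvest before growth falters.
- Check for a known J1 substrate accumulating by northern before committing libraries.
- Skip pyrophosphatase, so that you exclude triphosphate ends. For the treated libraries, use T4 polynucleotide kinase and ATP before ligation.
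- Submit by week five, aiming for about 10 million reads each after rRNA depletion. Look for ends lost without the endonuclease, then confirm a few by primer extension. Where a kinase-dependent end lies two bases upstream of an untreated peak, take the upstream one as the likely cut.

The rnjA deletion is your fallback if knockdown is weak, but it is harder to transform and has more indirect effects. Wild type is simplest if strain building stalls, though you'll mostly see stable products. The quadruple exonuclease mutant preserves upstream fragments, so it suits a later 3′-end experiment.

Order the endonuclease deletion from the Bacillus Genetic Stock Center now if you lack it, checking that its resistance marker is compatible with your CRISPRi strain.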